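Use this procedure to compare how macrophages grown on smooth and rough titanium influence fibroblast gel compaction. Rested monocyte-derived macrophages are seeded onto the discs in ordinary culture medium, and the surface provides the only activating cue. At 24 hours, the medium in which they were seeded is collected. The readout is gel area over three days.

A rushed comparison can understate differences when washing out soluble polarising agents also discards early cytokines. Here, nothing needs washing out and the sample spans the whole first day, so use it directly.

1. Centrifuge the medium, because stray cells could affect the gels.
2. Apply it at matched serum levels, since serum increases compaction.
3. Include medium incubated with cell-free discs to reveal effects of the metal itself.
4. Photograph daily and compare surfaces using 100 × (1 − area/initial area), which accounts for each gel's starting size.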